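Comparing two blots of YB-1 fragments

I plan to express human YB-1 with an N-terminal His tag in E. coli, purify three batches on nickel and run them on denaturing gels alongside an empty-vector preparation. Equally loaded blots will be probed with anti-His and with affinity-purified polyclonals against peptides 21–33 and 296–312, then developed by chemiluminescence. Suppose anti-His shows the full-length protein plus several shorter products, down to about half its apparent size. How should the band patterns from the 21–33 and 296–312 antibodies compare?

Nickel purification and anti-His detection both depend on the N-terminal tag, so the shorter products retain the N-terminus and lack varying amounts of the C-terminus. Even a half-sized product includes residues 21–33, whereas losing only about 30 of YB-1's 324 residues removes 296–312 entirely. Binding elsewhere in YB-1 could blur this distinction, but affinity purification selects for each peptide, and these two sequences are unrelated, so substantial cross-reaction is unlikely.

The 21–33 antibody should therefore reproduce the anti-His pattern, showing full-length protein and the whole ladder. The 296–312 antibody should show the full-length band, plus at most a barely shortened product just beneath it, and miss the smaller fragments.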